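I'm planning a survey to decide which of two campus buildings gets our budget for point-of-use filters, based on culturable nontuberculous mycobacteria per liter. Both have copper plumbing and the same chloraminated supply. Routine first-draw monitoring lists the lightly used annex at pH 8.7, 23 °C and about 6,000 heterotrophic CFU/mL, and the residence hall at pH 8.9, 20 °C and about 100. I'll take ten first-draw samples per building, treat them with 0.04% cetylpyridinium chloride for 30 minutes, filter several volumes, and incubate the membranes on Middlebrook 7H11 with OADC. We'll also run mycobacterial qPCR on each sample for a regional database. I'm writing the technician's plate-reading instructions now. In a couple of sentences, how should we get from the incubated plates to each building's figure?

The annex has about sixty times the heterotrophic count of the residence hall, and it is warmer and less used. That suggests stagnation and chloramine decay. It doesn't tell me which building has more mycobacteria, because a persistent residual can favor them while suppressing their competitors.

The shared supply and copper plumbing give me little reason to expect different recovery, and the pH difference is small. Cetylpyridinium chloride will kill some mycobacteria, but identical treatment should leave a usable comparison. First-draw sampling also suits a decision about what comes out of the tap.

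The unequal background matters more. A 100 mL annex sample starts with roughly 600,000 heterotrophs, so even if only one in ten thousand survived treatment, sixty could reach the membrane, against one for the hall. Since 7H11 with OADC supports many other bacteria, counting every colony could inflate the annex figure. Survivors could also overgrow slow mycobacteria, and recording those plates as negative would bias it the other way. Appearance alone won't identify colonies reliably, but acid-fast staining is cheap, and the smaller volumes should provide readable membranes.

The qPCR can't supply that identification, because it detects dead cells too and says nothing about which colonies grew. I would keep it out of the calculation.

I would tell the technician: "Read weekly for eight weeks, count each colony type on readable membranes, acid-fast stain several colonies of each type per sample, and scale each count by its confirmed fraction, recording overgrown membranes as unreadable, never zero. Divide each sample's summed corrected counts by the liters of original water on those membranes, then report each building's mean across readable samples, including true nondetects as zeros, with the range and number unreadable." I am confident that confirmation is worth the effort, although I can't predict which building will rank higher.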